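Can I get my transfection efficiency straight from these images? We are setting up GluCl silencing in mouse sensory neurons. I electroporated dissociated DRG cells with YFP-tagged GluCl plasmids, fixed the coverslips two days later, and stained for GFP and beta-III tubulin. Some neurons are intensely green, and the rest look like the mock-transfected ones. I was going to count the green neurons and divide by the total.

Best answer: Yes, go ahead. Tagged GluCl can be hard to score in ganglia after intrathecal AAV delivery, where each neuron may hold too little protein even for antibodies. That situation calls for in situ hybridisation against the tag's mRNA. You have electroporated cultures with two clearly distinct groups of cells, so the difficulty does not arise. Choose fields using the tubulin channel, keep the exposure constant, and set your cutoff from the mock coverslips. Then report GFP-positive neurons as a percentage of tubulin-positive neurons for each preparation.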